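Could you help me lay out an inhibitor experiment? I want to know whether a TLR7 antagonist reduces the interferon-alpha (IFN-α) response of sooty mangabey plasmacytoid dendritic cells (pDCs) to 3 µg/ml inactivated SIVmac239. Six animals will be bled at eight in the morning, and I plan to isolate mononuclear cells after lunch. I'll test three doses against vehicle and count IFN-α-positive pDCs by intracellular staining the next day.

Move the isolation to the morning. A few hours' wait seems to leave mangabey pDCs much less responsive to SIV, and weak vehicle wells would give you little to inhibit. Also resist letting the cultures run before blocking secretion. IFN-α mRNA in these cultures is up several hundredfold by 2 hours and then falls, and early brefeldin A seems to improve detection. Both timing tips rest on informal experience, but they cost little.

Prepare your dilutions before the bleed. Isolate at once, add antagonist or vehicle, and stimulate without a long preincubation. Give every well 10 µg/ml brefeldin A 2 hours after the virus, and stain at 18 hours with unstimulated controls. Roughly 40% of vehicle-treated, stimulated pDCs should be positive.

If you get far fewer, process half of each of several draws immediately and half 4 hours later, trying blocks at 2, 4 and 8 hours. Look for more signal with unchanged background. Fix the best schedule for all doses, and judge the antagonist only against a clear vehicle response from the same draw.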